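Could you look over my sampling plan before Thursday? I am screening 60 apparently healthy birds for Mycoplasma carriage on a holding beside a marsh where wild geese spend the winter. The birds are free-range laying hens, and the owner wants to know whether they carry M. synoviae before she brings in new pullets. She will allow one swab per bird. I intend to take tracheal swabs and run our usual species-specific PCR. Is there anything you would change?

Go ahead with tracheal swabs. Airway sampling misses most carriers when the birds are healthy wild geese, whose mycoplasmas live mainly in the cloaca and reproductive tract, so for those you would swab the cloaca. Your birds are chickens, in which M. synoviae colonises the upper airway and is found much more readily in the trachea. Gently rotate a sterile synthetic swab against the tracheal lining, keep it cool in PCR-compatible medium, and run your assay with its normal controls. Report the number positive out of the number of hens tested.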